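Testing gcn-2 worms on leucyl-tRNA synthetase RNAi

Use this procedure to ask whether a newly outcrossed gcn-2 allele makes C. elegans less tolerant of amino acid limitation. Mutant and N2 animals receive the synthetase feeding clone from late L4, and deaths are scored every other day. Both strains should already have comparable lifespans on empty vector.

1. Pilot cultures at 0.1, 0.25 and 1 mM IPTG with matching plates, because standard full induction can kill both genotypes equally early.
2. Select the dose costing N2 about 15–20% of its lifespan, since GCN-2 probably buffers only partial depletion. This target is provisional, so include a second dose.
3. Compare genotypes by log-rank test and by 1 − (RNAi mean lifespan / identically induced vector mean lifespan), which corrects for baseline.
4. If both die rapidly together, lower IPTG and repeat, because that result cannot exclude protection.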